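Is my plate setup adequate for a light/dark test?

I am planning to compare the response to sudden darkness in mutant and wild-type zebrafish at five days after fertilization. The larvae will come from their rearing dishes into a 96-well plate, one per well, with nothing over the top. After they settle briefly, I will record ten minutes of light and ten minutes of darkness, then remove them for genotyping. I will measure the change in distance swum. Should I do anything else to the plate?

Your plate is fine as it is. The setup becomes a concern when larvae stay in it for days and evaporated water has to be replaced. Under those conditions their behavior is less robust and wanes sooner than in plates sealed with optical film, perhaps because the salt concentration keeps climbing and dropping. For that kind of recording, it is worth comparing sealed and open siblings.

Your recording takes 20 minutes. Evaporation over that time is negligible and you will never refill a well, so film has nothing to offer, and it would cost you any wells in which it trapped bubbles.

Give every well the same volume of E3, keep the temperature steady, and allow each plate the same settling time. Mix the genotypes across the plate and test at a consistent time of day. Track under infrared illumination so that detection is the same in both phases. For each larva, subtract distance swum in the light from distance swum in the dark, then compare those differences between genotypes. Go ahead with open wells.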